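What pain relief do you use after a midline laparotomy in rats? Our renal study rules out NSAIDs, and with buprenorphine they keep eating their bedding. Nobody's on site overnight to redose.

I'd use a bupivacaine wound block plus paracetamol (acetaminophen), with one low dose of buprenorphine to cover the first hours. Bedding eating is pica, the rat's equivalent of nausea, and it usually eases with less opioid.

1. Operate early in the morning, so the worst pain falls while someone is there.
2. Give buprenorphine at 0.01 to 0.02 mg/kg subcutaneously 30 to 60 minutes before incision. If you're using 0.05 mg/kg, that reduction may solve the problem.
3. Infiltrate the incision line, including the muscle layer, with bupivacaine at up to 2 mg/kg. For a 300 g rat that is 0.24 mL of 0.25%, which you can dilute to cover the wound. Expect roughly four to six hours of relief.
4. Give paracetamol at about 100 mg/kg orally before surgery and again before leaving, then provide 2 mg/mL in sweetened water for two to three days. Introduce the flavour beforehand and weigh the bottles, because intake falls after surgery. Paracetamol can affect oxidative kidney injury, so treat all groups identically.
5. House them on flat absorbent liners for 48 hours, without loose bedding or nesting material, and put moist food on the floor. Give 10 mL/kg of warm saline at closure.
6. Score grimace, back arching and writhing before leaving and first thing next morning, with buprenorphine as rescue.

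Paracetamol alone may not cover the first night. If morning scores show that, switch to extended-release buprenorphine, such as Ethiqa XR at 0.65 mg/kg subcutaneously, in place of the standard injection. It lasts up to 72 hours but can also cause pica, so keep the liners. If even low doses cause pica, liposomal bupivacaine in the wound gives longer cover without an opioid.

Agree the regimen with your vet and try it on a few animals first. A swollen abdomen, absent droppings or laboured breathing needs prompt attention, because swallowed bedding can obstruct the gut or airway.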